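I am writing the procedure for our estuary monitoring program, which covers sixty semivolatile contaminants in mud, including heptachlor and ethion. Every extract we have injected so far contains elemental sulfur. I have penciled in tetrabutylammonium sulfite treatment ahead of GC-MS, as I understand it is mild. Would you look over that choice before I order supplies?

A quick approval would wrongly assume that sulfite protects your analytes better than any copper treatment. Powder can degrade those pesticides badly, but coarse granules generally preserve over 80% in solvent and are no harsher overall than sulfite.

Order high-purity 10–40 mesh copper. Following activation with concentrated hydrochloric acid, give it three rinses per solvent, moving from ultrapure water through methanol to dichloromethane. Add half-teaspoon doses until discoloration stops, and recheck after overnight refrigeration. Because real matrices remain unverified, demonstrate analyte recovery and sulfur removal in fortified mud extract before finalizing the procedure.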